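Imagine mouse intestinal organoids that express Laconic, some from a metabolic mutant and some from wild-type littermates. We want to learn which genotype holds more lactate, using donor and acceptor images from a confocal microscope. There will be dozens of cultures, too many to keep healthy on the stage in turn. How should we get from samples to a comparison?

Start with the sensor. Lactate binding reduces FRET, so acceptor emission falls relative to donor emission, and R = YFP/CFP falls as lactate rises.

Each detector channel also collects unwanted light: signal = background + a·CFP + b·YFP + c·autofluorescence, with weights set by the spectra. Three unknowns need three channels. Excite at 458 nm, record 480–500, 525–545 and 595–615 nm simultaneously, subtract background and unmix linearly to obtain R.

Ranking genotypes requires only that their difference in R survive identical processing, so living samples are not automatically necessary. In adult male Drosophila mushroom bodies, the difference does survive 30 to 45 minutes in ice-cold 4% paraformaldehyde. Because that gives no calibration from R to concentration, the result is a relative difference in fixed tissue, and claims about resting levels need live imaging.

Organoids are untested, so first bathe fresh ones in PBS with 0 or 40 mM L-lactate for 20 minutes, then fix as above and image. Lactate should lower R. If it does not, image live. If it does, fix both genotypes identically and read the higher R as less lactate.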